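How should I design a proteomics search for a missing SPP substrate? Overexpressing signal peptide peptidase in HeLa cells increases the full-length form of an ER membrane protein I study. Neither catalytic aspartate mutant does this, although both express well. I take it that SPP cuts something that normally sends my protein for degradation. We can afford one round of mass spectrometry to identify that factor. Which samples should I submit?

Hold the samples until you know that anything has to be cut. The aspartates of an intramembrane protease can also help it bind and shelter an intact partner. Replacing either one may remove shelter and catalysis together, so your two mutants could agree even if the factor you want does not exist.

1. Make several substitutions in SPP's PAL motif, which leaves both aspartates in place. Keep one that expresses and localizes normally but gives no detectable cleavage of a known substrate. This is the essential addition.

2. Co-express your protein with vector, wild type, each aspartate mutant and the PAL mutant. Include an active mutant altered near an aspartate to control for local disturbance. Assay cleavage for the whole set.

3. Use normalized protein levels to calculate the retained effect, R = (mutant − vector)/(wild type − vector). Give an interval across independent replicates, since a nonsignificant difference from wild type does not show equivalence.

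4. Measure binding by co-immunoprecipitation, correcting for how much of your protein you recover. Use an ER relative, such as SPPL2c, to check specificity.

5. Read the inactive mutants together. If all lose the increase but still bind, proteolysis is favored, and you can sensibly submit vector, wild-type and PAL samples. If all lose binding too, the search is a gamble. If any has R near one, cleavage is not required. Retention by the PAL mutant, with both effect and binding lost in the aspartate mutants, points to protection at the active site.

In that last case, spend the money on mRNA and turnover measurements and on the endogenous protein in SPP knockout cells. Also test whether your protein blocks substrate cleavage by SPP but not by its relative, although inhibition during overexpression need not matter physiologically.

The precedent is a single protease and partner, with no structure, so your original model may still prove right.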